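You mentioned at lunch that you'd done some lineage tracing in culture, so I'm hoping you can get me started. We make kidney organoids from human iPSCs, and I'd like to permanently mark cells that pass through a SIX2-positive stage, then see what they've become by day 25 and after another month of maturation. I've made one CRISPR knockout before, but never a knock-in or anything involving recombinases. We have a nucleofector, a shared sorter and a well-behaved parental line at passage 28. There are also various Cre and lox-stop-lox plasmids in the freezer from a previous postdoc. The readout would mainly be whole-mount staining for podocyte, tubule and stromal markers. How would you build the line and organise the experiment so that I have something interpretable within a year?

I'd knock Cre into SIX2 in a line carrying a safe-harbour reporter. First, though, ask Melissa Little's group about their SIX2 lineage-tracing iPSC lines. Getting those could save you six months.

1. In month 1, karyotype and bank your parental line, and establish its SIX2 time course in organoids. Fully sequence the freezer plasmids, as mouse Rosa26 homology arms won't work here.

2. In months 2 to 4, target a CAG-driven lox-stop-lox tdTomato to AAVS1. Start with a million cells, Cas9 RNP and 2 to 5 µg of donor, recovering with ROCK inhibitor. Select, clone and check both junctions and copy number. Confirm that transient Cre switches it on, and keep a switched subclone.

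3. In months 4 to 7, use an unswitched clone to replace one SIX2 stop codon with T2A-Cre, using roughly 800 bp arms and a donor the guide can't cut. SIX2 is off in iPSCs, so include a selection cassette flanked by FRT sites and remove it with Flp. Bank two or three karyotypically normal, tomato-negative clones with an intact second allele.

4. In month 8, check that tomato appears shortly after SIX2, in most of the same cells, since switching in iPSCs doesn't guarantee recombination at this stage. Reporter-only organoids should stay dark. Take the switched subclone through to day 55 as early as you can, because AAVS1 can silence during differentiation and make a lineage look falsely negative. Your line may be fine, but check that nearly all its podocytes, tubule cells and stromal cells are labelled at days 25 and 55. If a compartment stays dark, you'll need a reporter with another locus and promoter to interpret negatives there.

5. In months 9 to 12, run three overlapping differentiations of two clones, fixing six to ten organoids each at SIX2 onset, day 25 and day 55. Stain with anti-RFP alongside nephrin, LTL, ECAD or MEIS1, clear, and score the labelled fraction of each compartment, treating differentiations as replicates. Section some older organoids, since their cores stain poorly.

Plain Cre suits your question of whether cells ever expressed SIX2. Choose CreERT2, pulsed with about 1 µM 4-hydroxytamoxifen, if you want to compare early and late progenitors and can accept sparser labelling.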